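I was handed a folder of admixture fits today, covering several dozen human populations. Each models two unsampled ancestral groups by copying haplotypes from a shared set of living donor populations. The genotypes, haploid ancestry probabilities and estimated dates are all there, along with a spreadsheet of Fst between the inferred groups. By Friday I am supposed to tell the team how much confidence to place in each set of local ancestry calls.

Above all, I need to calculate how differently the donors relate to the two sources. That is Rst, the average across panels p of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]), where F is Fst and a and b are the sources. An equidistant panel scores zero. Since the model depends on donor differences, the spreadsheet's divergences may tell me next to nothing about accuracy.

For the inputs, I'll pool segments by likeliest ancestry and skip fits with a nearly empty minor source. Coverage will vary, so I need Weir–Cockerham with counts at each site, taken as a ratio of sums.

Beside Rst I'll put expected accuracy, [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G], for probabilities X at G positions. Two low values despite sizeable Fst would make me suspect the panels. Good contrast with poor accuracy would suggest an old event or scant minor ancestry.

Rst is a rough, lightly tested guide, so I'll report ranks. The bottom fits need independent dates and a check for a shared nearest donor. I'll also simulate with the true sources withheld to see how overconfident the model gets.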